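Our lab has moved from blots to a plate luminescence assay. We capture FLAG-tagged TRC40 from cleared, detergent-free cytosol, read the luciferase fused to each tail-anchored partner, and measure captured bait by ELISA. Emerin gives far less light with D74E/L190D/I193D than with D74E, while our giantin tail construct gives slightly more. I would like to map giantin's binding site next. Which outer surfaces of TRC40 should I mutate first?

Keep the groove as a candidate before scanning the outer surface. The emerin result shows that the aspartates exclude an ordinary client, but they may leave a groove with different preferences. Giantin has a central transmembrane histidine, a feature of the golgins this mutant retains, and that applies whichever instrument reads the binding.

Put D74E, D74E/L190D/I193D and D74E/L190K/I193K on one plate, with empty-vector wells and emerin as controls. Subtract background, divide luminescence by captured bait, and express each value relative to D74E. Check any other partners for central histidines too, as these are a better guide to retention than whether a protein can bypass TRC40.

If giantin falls with lysines, charge-sensitive groove binding is the likely reading, and your mapping should stay there. If it holds or rises with both mutants, another mode, possibly chaperoning, becomes plausible and a wider scan is reasonable.

Either outcome is possible, because charge reversal does not displace every such golgin. The electrostatic explanation is also unproven, so include a giantin tail with its histidine replaced.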